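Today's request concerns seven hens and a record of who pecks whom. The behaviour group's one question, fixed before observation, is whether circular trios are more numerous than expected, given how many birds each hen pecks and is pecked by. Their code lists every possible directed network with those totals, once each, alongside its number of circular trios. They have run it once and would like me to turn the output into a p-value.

Do I need more than this one output? I would if the reference networks came from a random walk of edge swaps. A walk can spend ages in one neighbourhood, give too tight a distribution, and return quite different significance from another seed. But this file contains every eligible network exactly once. There is no neighbourhood left unvisited, and running the code again would give me the same list. I already have the entire null distribution.

So I'll do the ordinary exact test. I'll count the rows with at least as many circular trios as the real flock and divide by the total number of rows. The observed network is already among them, so there is no need to add one to the top and bottom as I would for a simulation.

The column holds plain trio counts, which fits what the group asked, and with one question set in advance I have nothing to correct for. I'll send back the observed count, the mean over all listed networks, their ratio and the exact p-value.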